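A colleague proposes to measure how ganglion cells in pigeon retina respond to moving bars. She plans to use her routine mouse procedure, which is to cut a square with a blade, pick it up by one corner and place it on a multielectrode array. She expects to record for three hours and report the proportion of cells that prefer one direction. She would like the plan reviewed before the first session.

The corner she means to grip belongs to a bird retina, where minor mechanical injury triggers spreading depression. Experience in young chicks is also that corners tend to start these waves, which can suppress responses throughout a small piece within a minute or two. She should assume that pigeon shares this fragility and check it. Responses lost partway through a set of bars could distort her direction preferences.

I recommend cutting a fold-free piece 2–3 mm across and rounding all its corners. She should carry it on a spoon, use forceps only for gentle guidance, and remove any damaged edge once it is in the chamber. The combination is workable in chick, though rounding has not been shown to give a benefit by itself.

On her first pigeon pieces, she should watch for a creeping milky front and verify that flash responses last through the planned session. Her stable mouse preparations can stay square. For pigeon, I would approve the plan with the revised dissection and that initial check.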